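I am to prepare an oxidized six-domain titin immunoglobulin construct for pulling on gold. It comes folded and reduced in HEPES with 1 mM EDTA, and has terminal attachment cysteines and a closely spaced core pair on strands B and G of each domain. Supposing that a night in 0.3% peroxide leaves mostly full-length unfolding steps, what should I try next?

I would be asking an outside reagent to work at an interior site. When the surroundings block entry, even a reactive site appears inert. Inward-facing transporter cysteines do this, escaping modification until detergent lets the reagent across the cell membrane. My barrier is probably the fold, so I could wrongly discard a sound construct as having bad geometry.

Extra days of peroxide barely help buried pairs. The known fix is catalytic, with copper oxidizing most overnight. I'll remove the EDTA, which would bind it, then combine 1 mM CuCl₂ with 0.3% peroxide, trying both 4 °C and room temperature. Afterwards, 20 mM TCEP for 30–60 minutes on ice will restore the attachment thiols and leave buried bonds alone. Following size exclusion, I should see 6 nm steps replacing most 26 nm ones.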